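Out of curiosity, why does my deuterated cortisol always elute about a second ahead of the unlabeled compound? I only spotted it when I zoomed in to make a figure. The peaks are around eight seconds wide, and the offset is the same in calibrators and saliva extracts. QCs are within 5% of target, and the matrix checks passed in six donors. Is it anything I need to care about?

No, that's a normal deuterium isotope effect, and your method is fine. Bonds from carbon to deuterium are slightly shorter and less polarizable than those to hydrogen, so labeled cortisol interacts a little less with a reversed-phase column and comes off first. More deuteriums generally give a bigger shift.

It only matters when the two compounds experience different ion suppression, such as on the edge of a sharp matrix peak. With a one-second offset on eight-second peaks, yours mostly overlap, and your QCs and six donors show that the standard is compensating properly.

Just keep the integration windows wide enough to capture both peaks fully. If you ever change the matrix, column or gradient, repeat the matrix checks as usual. Carbon-13 labeled cortisol would coelute almost exactly, but there's no reason to buy it for this assay.

For the figure, you could add, "The slightly earlier elution of the internal standard reflects the deuterium isotope effect."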